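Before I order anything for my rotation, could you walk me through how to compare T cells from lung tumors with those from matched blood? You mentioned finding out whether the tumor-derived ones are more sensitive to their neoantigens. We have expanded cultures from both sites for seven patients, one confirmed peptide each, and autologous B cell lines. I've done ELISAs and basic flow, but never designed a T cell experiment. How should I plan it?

I'd run a peptide titration on each tumor and blood pair, using IFN-γ ELISA to find the concentration giving a half-maximal response (EC50). A lower EC50 means the bulk of the responding cells are more sensitive. Pilot it with your most plentiful pair first.

Begin by measuring how many cells in each culture recognize the peptide, using a six-hour stimulation with brefeldin A and staining for viability, CD3, CD4, CD8 and intracellular IFN-γ. Blood cultures may contain far fewer, so aim for similar numbers of responders per well. Below about 1%, consider ELISPOT, or enrich and expand both cultures first.

For the titration, use cells 10 to 14 days after their last stimulation, rested overnight without IL-2. Pulse autologous B cells for two hours with eight tenfold dilutions, from 10 µM to 1 pM, then wash. Long peptides usually need overnight loading. Combine about 50,000 B cells with 50,000 T cells in 200 µL in round-bottom wells, in triplicate. Include unpulsed B cells, B cells alone, a PMA/ionomycin positive control and a wild-type peptide titration. The unpulsed control matters because EBV-transformed lines can stimulate EBV-specific T cells. Allow about four million T cells per culture, collect supernatants at 18 to 24 hours, and freeze the spare in case readings go off scale.

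Always run a patient's two cultures together, and repeat on another day. Fit four-parameter curves, average the log EC50s across runs, and compare the seven pairs with a paired t test, reporting the fold difference and confidence interval. Seven patients will reveal only a fairly consistent difference. A higher plateau alone does not mean greater sensitivity.

In mixed cultures, a sensitive minority can add a low-dose tail while barely moving the EC50. Yours may have none, but plan to inspect the raw curves and also compare, within pairs, the lowest dose that stays at least twice the unpulsed control and within the ELISA's range. Bigger responses or lower backgrounds also lower this endpoint, so check that backgrounds are similar and any tail survives scaling each curve to its maximum.

You'll need mutant and wild-type peptides (a few milligrams each, at least 95% pure), ELISA reagents, the flow antibodies, viability dye, brefeldin A, fixation and permeabilization buffers, and PMA/ionomycin. Before ordering, check whether each confirmed peptide is the minimal epitope, since processing of longer ones affects the EC50.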